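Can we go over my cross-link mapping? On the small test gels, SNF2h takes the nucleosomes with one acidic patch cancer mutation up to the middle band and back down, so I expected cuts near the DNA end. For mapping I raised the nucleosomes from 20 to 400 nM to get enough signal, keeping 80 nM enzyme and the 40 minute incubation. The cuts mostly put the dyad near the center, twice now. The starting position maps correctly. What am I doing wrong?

Your mapping is probably right, but the reaction hasn't finished. You went from four enzymes per nucleosome to one per five, so at 40 minutes you are likely catching the middle band of your test gels. With so little enzyme, that intermediate can last long enough to look final.

In order of likelihood:

1. SNF2h is limiting. Restore the ratio with 1.6 µM enzyme, matching the final salt and glycerol. If that costs too much, keep 80 nM, but the band may need overnight to days to come down. The timing for SNF2h is uncertain, so sample at 40 minutes and about 4, 17, 48 and 90 hours, beside a no-ATP control and a small excess-enzyme reaction. Map once late samples agree and resemble the excess-enzyme result.
2. ATP is running down with the extra substrate. Use 2 mM ATP, 5 mM MgCl2 and a phosphoenolpyruvate and pyruvate kinase regeneration system.
3. The cysteine or cross-linker alters sliding, if your test gels used unlabeled material. Check the labeled batch at 20 nM, and move the label if it stays centered.

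The quickest test is to split a 40 minute mapping reaction, add excess enzyme to one half and ATP to the other, and follow both on a native gel. Whichever brings the band down identifies the limit.

If scaling up still fails, remodel twenty times the volume under your original conditions, cross-link, and then concentrate. Either way, run a quenched aliquot on a native gel whenever you irradiate. Keep your two existing maps, since they probably document the intermediate.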